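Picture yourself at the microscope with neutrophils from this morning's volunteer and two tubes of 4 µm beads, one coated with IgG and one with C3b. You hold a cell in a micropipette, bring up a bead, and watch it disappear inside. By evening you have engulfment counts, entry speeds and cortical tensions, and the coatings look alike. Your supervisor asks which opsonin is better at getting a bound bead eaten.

You will be tempted to call it a tie. But when neutrophils meet beads in suspension, most attached IgG beads go in, while many C3b beads just sit there. Your pipette can conceal that difference. Firmer contact or handling may be responsible, although that remains unproven. So ask the pipette how cells engulf, and ask a shaken tube how often.

Tag your beads covalently with an Atto647 oligonucleotide and coat them equally, staying short of maximal uptake. Shake about ten per cell at 37°C, serum-free, for 10–25 minutes. Now split the sample on ice. Half gets buffer, and half gets the complementary strand with BlackBerry Quencher at 1 µM, switching off the beads outside. Wait ten minutes, fix, and go to the cytometer.

Subtract background, then divide the quenched mean of all neutrophils by their unquenched mean. Call that S. Do the same for free beads to get r. Your internalized fraction is (S − r)/(1 − r), compared within one donor. Why use means? Because a single swallowed bead makes a cell count as positive, even with five more stranded outside.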